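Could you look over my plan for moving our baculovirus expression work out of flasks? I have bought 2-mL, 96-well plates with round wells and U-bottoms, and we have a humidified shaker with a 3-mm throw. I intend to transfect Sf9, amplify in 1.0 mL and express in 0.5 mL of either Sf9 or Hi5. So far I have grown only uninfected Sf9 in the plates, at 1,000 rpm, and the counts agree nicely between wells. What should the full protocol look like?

Cells sink at a rate proportional to their diameter squared, so counts from small, healthy Sf9 cannot tell you whether larger cells will stay suspended. Hi5 are larger from the start, and Sf9 swell once infected. A quarter more diameter means about 1.6 times faster settling. Your most important change is therefore to increase the speed, including during amplification.

First, check in the manual that the throw is a 3-mm diameter, and run growth, transfection, amplification and expression at 1,200 rpm. Your present setting provides only about 70% of that acceleration. Resist turning it down when infected cells look fragile, because that is when they sink most readily.

Second, cover the plates with breathable seals and hold them at 27 °C and around 70% relative humidity. Allow no more than about four days per incubation, since evaporation changes the medium.

Third, run a pilot with Hi5 and visibly enlarged, infected Sf9 at the volumes you will use. Examine the well bottoms the moment shaking ends. Take a sample from the upper liquid, resuspend the well and sample again at the same depth. More cells in the second sample indicate settling.

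Fourth, if you explore other speeds, test on both sides of the target, such as 1,000, 1,200 and 1,400 rpm. A series that tops out at your current setting may contain nothing adequate. Accept a speed only if there is no deposit, viability holds and the seal stays dry.

Fifth, carry flask controls for titer and yield. Investigate settling first whenever replicates diverge. A fluorescent marker helps you find weakly infected wells, which another round of amplification can bring into line.

The pilot matters because this speed was optimized in just one laboratory, and the cost of running slower has not been quantified. Revalidate for square wells, another orbit or volumes outside 0.5-1.0 mL.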